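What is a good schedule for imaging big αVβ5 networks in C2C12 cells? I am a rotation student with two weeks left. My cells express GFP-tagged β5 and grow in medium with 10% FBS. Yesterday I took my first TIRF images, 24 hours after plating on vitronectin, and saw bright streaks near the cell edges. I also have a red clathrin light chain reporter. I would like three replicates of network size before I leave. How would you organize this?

Change your coating to fibrillar collagen I. Those streaks are probably focal adhesions, and waiting for large networks on vitronectin would use up about ten of your days. Collagen fibrils usually get you there in one to three, even though collagen is not a classical αVβ5 ligand.

Make an ice-cold 8:1:1 mix of rat-tail collagen (3–4 mg/mL), 10× DMEM and 10× reconstitution buffer (final concentrations 26 mM bicarbonate and 20 mM HEPES, pH about 7.4). Clear it at 9,000 g for 3 minutes at 4 °C, and smear a very thin film onto cold coverslips. Give it 5 minutes on ice, then half an hour in the 37 °C, 5% CO₂ incubator. Plate before it dries, keep your serum, and fix on day two or three.

For size, trace the connected mesh where β5 overlaps stonin1 staining and vinculin is absent. Your red reporter will miss most of it, so use that only to measure plaque coverage afterward.

The speed comparison is still qualitative, so count network-positive cells on both surfaces daily during your first replicate.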